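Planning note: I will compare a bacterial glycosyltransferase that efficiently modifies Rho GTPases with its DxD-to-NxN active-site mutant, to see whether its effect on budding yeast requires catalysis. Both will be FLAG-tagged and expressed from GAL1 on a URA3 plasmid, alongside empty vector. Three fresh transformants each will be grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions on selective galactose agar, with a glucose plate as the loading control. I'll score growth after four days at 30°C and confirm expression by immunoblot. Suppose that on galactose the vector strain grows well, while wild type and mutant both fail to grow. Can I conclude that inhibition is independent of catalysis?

To get from two empty rows to catalysis-independent inhibition, we need the growth failure to come from the proteins, the mutant to be effectively inactive, and the plate to distinguish different amounts of toxicity.

The first requirement looks sound. The vector strain grows after the same shift from glucose, so galactose utilization is fine. The glucose plate checks loading, and three fresh transformants make a stray host mutation unlikely. The immunoblot will show that the proteins are made, but tells us nothing about their activity.

The second is much weaker. The DxD motif helps coordinate the metal and nucleotide sugar, and replacing its aspartates with asparagines usually cripples transfer without necessarily abolishing it. Suppose, for illustration, that the mutant is a thousandfold slower. We are expressing it from one of the strongest yeast promoters for four days, against a limited pool of essential GTPases such as Rho1 and Cdc42. Yeast is unlikely to remove the modification, so it accumulates until the target is replaced. If an efficient wild-type enzyme exceeds the activity needed to stop growth by more than a thousandfold, the mutant also stops growth, entirely through catalysis.

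Would our dilutions reveal that difference? They vary the number of cells, while each cell gets the same induction. Once both proteins exceed the inhibitory threshold, the rows look identical. Catalysis-independent toxicity, through GTPase sequestration or membrane binding, remains possible, but predicts the same plate.

So we cannot draw that conclusion, because residual activity in a saturated assay is a serious risk. We should titrate expression, for example with an estradiol-responsive system, and compare growth at matched protein levels. We should also check Rho modification in mutant-expressing cells at the lowest inhibitory dose. If wild type inhibits at far lower levels, catalysis matters, whereas similar dose responses without detectable modification by the mutant would support independence.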